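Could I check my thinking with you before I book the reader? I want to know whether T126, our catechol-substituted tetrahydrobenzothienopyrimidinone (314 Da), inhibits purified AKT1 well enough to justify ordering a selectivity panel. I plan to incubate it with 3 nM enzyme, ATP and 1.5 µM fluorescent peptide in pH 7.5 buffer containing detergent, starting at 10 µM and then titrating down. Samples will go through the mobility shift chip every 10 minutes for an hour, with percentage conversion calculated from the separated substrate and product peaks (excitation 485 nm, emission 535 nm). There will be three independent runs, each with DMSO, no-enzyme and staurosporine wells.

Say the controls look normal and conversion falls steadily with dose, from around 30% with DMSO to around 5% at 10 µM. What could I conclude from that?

I'll follow the peptide. In the well it stays as substrate, becomes phosphopeptide or sticks to plastic. Detergent limits sticking, and losing both forms equally leaves conversion unchanged. T126 would have to hide most of the product selectively to mimic this result, which seems implausible. On the chip, both forms separate by charge, pass the same detector and give the ratio of product to total.

Could T126 add its own light there? A steady background is subtracted as baseline. To turn 30% into 5%, it would have to migrate with the substrate and inflate the total signal sixfold. This small chromophore is unlikely to absorb much at 485 nm, let alone outshine the label, and the raw traces would make that obvious.

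I also wonder whether the catechol oxidises and inactivates the enzyme. That is possible, but phosphorylation would still really be falling, and progressive inactivation would show as flattening time courses.

So I'd conclude that T126 inhibits purified AKT1 in this assay, by roughly 85% at 10 µM, with an IC50 of roughly 2 µM at your ATP concentration, assuming an ordinary slope. That justifies the selectivity panel, while leaving the mechanism open.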